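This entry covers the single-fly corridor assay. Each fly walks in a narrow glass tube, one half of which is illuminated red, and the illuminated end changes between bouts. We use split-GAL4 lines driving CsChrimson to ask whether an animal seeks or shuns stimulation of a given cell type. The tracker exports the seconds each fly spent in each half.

1. Cross matching empty split-GAL4 to the same effector. These offspring can seek red light even when conventional empty GAL4 offspring don't.
2. Interleave genotypes with identical rearing, retinal and illumination. Evidence for the attraction is sparse, so measure it in these tubes.
3. Score each fly as (lit time − dark time) / total time, averaging both orientations. This cancels end bias but preserves light preference.
4. Subtract the control mean from the experimental mean, and judge valence by that difference's confidence interval. Against attracted controls, a line scoring zero may be driving avoidance.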